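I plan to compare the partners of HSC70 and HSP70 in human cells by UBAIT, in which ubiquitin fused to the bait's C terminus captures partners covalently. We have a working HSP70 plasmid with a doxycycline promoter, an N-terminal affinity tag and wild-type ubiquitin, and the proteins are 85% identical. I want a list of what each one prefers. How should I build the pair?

Your capture module is also a signal that the cell knows how to read, and you would be moving it to a new protein. A tag that keeps its natural activity can be harmless on one carrier and decide the fate of another, because each carrier brings it near different machinery. Sequence similarity is a poor guarantee against that.

Here, lysine 48 of the fused ubiquitin can seed the chains that mark proteins for the proteasome, and HSC70 normally helps deliver clients for degradation. The bait is probably destroyed along with its catch. That explanation is inferred, and the evidence comes from one cell line, but the outcome is stark: wild-type ubiquitin leaves HSC70 with essentially no significant partners, while HSP70 tolerates it. You would end up calling hundreds of proteins HSP70-specific without having given HSC70 a fair test.

Build both baits with K48R ubiquitin, which has arginine in place of that lysine. Remake the HSP70 plasmid even though it works, so that a difference between ubiquitins cannot pass for a difference between chaperones. Give each bait a matched ΔGG control, lacking ubiquitin's last two glycines, and include a ubiquitin-only control. Confirm by blot that each active bait forms a conjugate ladder and that ΔGG does not. Then purify about twelve active and twelve ΔGG samples per bait under denaturing conditions.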